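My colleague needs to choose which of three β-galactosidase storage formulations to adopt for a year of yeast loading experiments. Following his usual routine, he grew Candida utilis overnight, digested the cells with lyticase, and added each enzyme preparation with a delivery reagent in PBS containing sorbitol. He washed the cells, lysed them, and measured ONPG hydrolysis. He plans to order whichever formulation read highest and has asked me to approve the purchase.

I would repeat the loading before ordering. Lyticase leaves fragile spheroplasts, so the ranking may partly reflect which tube lost the fewest cells. That risk is unnecessary with Xfect peptide, which delivers even this large tetramer about equally well with the wall present.

More importantly, PBS and an overnight culture sacrifice signal. Salt-free MES and early-log cells should give somewhere around two to three times the standard PBS activity. That expectation rests on one strain, so he should retain a PBS comparison.

He should regrow cells in YPD, collect them below OD600 1, and suspend them undigested at 4 × 10⁷ per mL in 10 mM MES, pH 6.0. Each reaction needs 4–5 µg of enzyme, complexed with Xfect for 30 minutes at room temperature, followed by an hour with the cells.

A sticky formulation could also win falsely. He should include peptide-free controls and use 1% trypsin for five minutes at 37°C before washing and lysis. He can then rank by OD420/(minutes × assay mL × OD600), calibrated against each formulation's free enzyme.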